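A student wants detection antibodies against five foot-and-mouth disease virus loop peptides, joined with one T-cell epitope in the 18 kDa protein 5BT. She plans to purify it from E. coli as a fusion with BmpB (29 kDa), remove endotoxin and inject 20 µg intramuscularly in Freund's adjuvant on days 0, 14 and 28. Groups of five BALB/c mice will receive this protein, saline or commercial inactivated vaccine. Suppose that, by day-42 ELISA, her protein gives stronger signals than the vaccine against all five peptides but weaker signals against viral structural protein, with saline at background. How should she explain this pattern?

Each immunogen raised antibodies that best recognise the antigen it most resembles. Her protein focused the antiviral response on the five loop peptides, whereas the vaccine raised a broader response to the viral capsid.

In 5BT, the loops are presented as linear sequences much like the ELISA peptides, with T-cell help and a strong adjuvant. Inactivated virus presents many other epitopes, including conformational ones, and its loops may not match all five sequences. Vaccine sera can therefore bind many sites on the structural antigen, while her sera bind only the matching, accessible loops. The saline result shows that the signals depend on immunisation.

Since BmpB is larger than 5BT, one might wonder whether it hid the loops or diverted the response. Serious interference would have left the peptide signals weak, yet all five exceed those from the vaccine. The mice probably made antibodies to BmpB too, but these should not bind the viral peptides, and the partner may even supply extra T-cell help. She has no need to invoke the tag or remove it.

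She should report that the fusion successfully raised antibodies against all five intended peptides, making the sera good candidates for detection reagents. The reversed ranking reflects different antibody specificities and does not measure which preparation would protect better.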